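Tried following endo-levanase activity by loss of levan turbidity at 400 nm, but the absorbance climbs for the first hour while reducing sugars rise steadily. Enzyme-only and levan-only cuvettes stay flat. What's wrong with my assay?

Probably the enzyme is working and turbidity just isn't tracking cleavage. In agar, partial digestion can make high-molecular-weight levan cloudier, with clearing only where there is plenty of enzyme, and the same may well be happening in your cuvette. Your controls show that the rise needs both components, but not that it needs catalysis.

1. Partly digested levan is scattering more light, perhaps because the fragments aggregate, though that mechanism is untested. This is my best bet, and the turbidity should eventually peak and fall. Try ten times more enzyme, halve the levan and follow it overnight.
2. Something in the enzyme prep is precipitating with the levan or a contaminant in it. Desalt the enzyme into assay buffer, dialyse the levan against the same buffer, and use purer enzyme if you have it. Check especially for calcium in one stock and phosphate in the other.
3. Digestion is releasing insoluble impurities, such as protein carried in the levan. This haze would persist after complete digestion, and the fix is deproteinised levan or another source.

To separate them, run your usual reaction beside one with tenfold enzyme and one with inactive enzyme, ideally a catalytic mutant or an empty-vector prep. Boiled, clarified enzyme will do, though boiling may also remove the offending protein. Read every ten minutes for two hours and again next morning. An earlier peak followed by clearing with more enzyme supports the first cause, a rise without activity supports the second, and a lasting haze only with active enzyme suggests the third, provided digestion is complete. Spin a cloudy sample too, and check the washed pellet for protein and carbohydrate.

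For rates, I'd switch to the reducing sugar assay you already have working. Start with 0.5% levan, take five points over 20 minutes, stop them directly in DNS, and read against fructose standards, diluting the enzyme until the course is linear. Run the same time points, stopped by heating, on TLC, where an oligosaccharide ladder will confirm endo action.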